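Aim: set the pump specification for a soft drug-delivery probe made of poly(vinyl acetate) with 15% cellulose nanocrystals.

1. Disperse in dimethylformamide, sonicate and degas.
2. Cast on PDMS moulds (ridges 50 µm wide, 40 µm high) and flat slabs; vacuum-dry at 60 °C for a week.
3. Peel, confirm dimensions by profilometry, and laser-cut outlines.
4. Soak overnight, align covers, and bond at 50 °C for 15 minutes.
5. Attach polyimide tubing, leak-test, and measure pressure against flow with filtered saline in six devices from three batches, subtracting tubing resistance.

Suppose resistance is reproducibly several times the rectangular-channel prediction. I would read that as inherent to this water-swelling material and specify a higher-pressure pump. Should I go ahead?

Let's work out how much narrowing the result would imply. A 50 by 40 µm channel carrying saline at 1 µL/min should drop roughly 1 kPa per centimetre. Resistance depends steeply on size, so a fivefold excess needs only the height to halve, or both dimensions to shrink by a third.

Several explanations fall short. Saline's viscosity differs from water's by a few percent, the flow is thoroughly laminar, and tubing resistance has been subtracted. Debris or bubbles would be unlikely to give the same excess in six devices from three batches. Drying shrinkage should already appear in the profilometry.

Could swelling remove that much space? If we allow a rough 30% volume gain, lengths change by about 10%. A freely swelling body also enlarges its holes, so resistance should fall. Constrained swelling could push the walls inward, but these parts are soaked before they are joined, so most of it should already be over.

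Now we set the bonding temperature beside the polymer's softening point. Wet poly(vinyl acetate) has a glass transition near room temperature, and water also weakens the nanocrystal network. At 50 °C we are roughly 30 degrees above that transition, with a modulus of perhaps a few megapascals or less and fifteen minutes to creep. Modest clamping could plausibly press the cover into the channel or squash the walls. We measured dimensions before this step, and a partly collapsed channel would still pass a leak test. Identical bonding would also reproduce the same defect in every batch.

I would hold off on the pump specification, because there is a substantial risk that the excess comes from bonding. We should image hydrated cross-sections before and after bonding and recalculate resistance from the real opening. If it has narrowed, we should bond more gently and remeasure before sizing the pump. I am fairly confident that swelling alone is insufficient, though less sure that collapse explains everything.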